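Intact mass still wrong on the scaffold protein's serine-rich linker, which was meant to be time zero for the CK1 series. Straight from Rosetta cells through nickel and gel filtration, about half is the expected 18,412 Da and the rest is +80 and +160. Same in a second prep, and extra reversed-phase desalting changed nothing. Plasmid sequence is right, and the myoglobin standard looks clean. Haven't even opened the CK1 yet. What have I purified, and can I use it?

You have most likely purified the right protein carrying zero, one or two phosphates, added in E. coli. That is unusual for a protein that isn't a kinase, but the host has its own serine/threonine kinases, and an exposed serine-rich linker is a plausible target. Salt adducts fit poorly, since sulfate and phosphate usually add 98 Da and should fall with desalting.

I wouldn't use it as time zero yet. CK1 favors sites three residues downstream of an existing phosphoserine or phosphothreonine, so the modified half could be primed, changing both the rate and the sites used.

Treat about 20 µg with 200 to 400 units of lambda phosphatase and 1 mM MnCl2 for 30 to 60 minutes at 30°C, alongside a mock, and repeat the intact mass. Collapse to 18,412 Da settles it. If the peaks persist, check the spacing, because mercaptoethanol adds 76 Da per cysteine and comes off with TCEP. Otherwise, get LC-MS/MS, ideally with ETD or EThcD for the neighboring serines. Include the tag in the search, since cleaving it would solve the problem if the sites lie there.

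If the phosphatase works, scale up and remove it by repeating the nickel step, provided your linker still has its tag and the enzyme isn't His-tagged. Don't rely on gel filtration, because the 25 kDa phosphatase could coelute with a disordered 18 kDa linker. Confirm a single mass and use that batch for the whole series, with an ATP control lacking CK1 at the longest time point. Save some untreated protein too, since incubating it with the cleaned batch and watching for loss of the phosphate peaks tests for phosphatase carryover.

If removal is incomplete, a shallow anion exchange gradient may separate the unmodified half. For future preps, coexpressing lambda phosphatase is usually the easiest fix.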